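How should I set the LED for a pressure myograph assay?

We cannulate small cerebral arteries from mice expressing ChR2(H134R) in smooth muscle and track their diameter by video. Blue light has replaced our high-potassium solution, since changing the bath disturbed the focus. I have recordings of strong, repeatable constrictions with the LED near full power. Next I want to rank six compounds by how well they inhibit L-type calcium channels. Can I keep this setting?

Best answer: Keep it only if nifedipine abolishes that constriction, which is unlikely. Strong illumination can contract an artery almost fully with its L-type channels blocked, apparently because ChR2 itself admits calcium. Even your best compound could look feeble.

Measure 470 nm irradiance where the vessel sits. Step from 0.01 to about 7 mW/mm², with most steps below 0.2, allowing seven minutes each. Repeat in 1 µM nifedipine, after checking that it nearly eliminates potassium constriction. Because nifedipine also removes myogenic tone, measure each response from its own dark baseline.

Fit both curves and calculate 1 − (constriction with nifedipine)/(constriction without) across intensities. Work below the highest intensity where this reaches about 0.95, even though your signal shrinks. ChR2 also passes protons and can alkalinize cells, so verify stable intracellular pH before exceeding 0.1 mW/mm². That figure comes from aorta and may differ in your vessels.

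Rank the compounds on fresh arteries alongside nifedipine, and confirm hits by recording calcium currents, since other targets can also reduce constriction.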